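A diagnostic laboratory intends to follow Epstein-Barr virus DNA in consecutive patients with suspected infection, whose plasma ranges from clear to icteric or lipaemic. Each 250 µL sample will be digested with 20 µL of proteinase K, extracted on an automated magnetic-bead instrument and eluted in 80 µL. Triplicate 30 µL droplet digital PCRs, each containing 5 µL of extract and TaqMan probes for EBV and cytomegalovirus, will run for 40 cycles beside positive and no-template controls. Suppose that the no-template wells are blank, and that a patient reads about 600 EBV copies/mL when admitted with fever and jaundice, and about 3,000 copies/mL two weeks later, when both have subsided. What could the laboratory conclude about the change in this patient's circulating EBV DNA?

An EBV DNA molecule in freshly drawn blood may be a free fragment, enclosed in a virion or inside a B cell. While the tube waits, plasma DNA is fairly stable in EDTA, but deteriorating cells can release more. To explain this rise, the second tube would have to gain about 2,400 copies/mL through a long delay or buffy coat carryover. Nothing suggests either, and routine prompt separation makes it unlikely.

The molecule is then freed by proteinase K, bound to beads and washed. In the admission sample it starts among bilirubin and perhaps lipid, which might inhibit amplification or destabilise droplets, making the first count falsely low. However, most of that material leaves in the washes, and the remainder is diluted sixfold in the reaction. Once inside a droplet, the molecule only has to amplify enough to cross the threshold by cycle 40, so moderate inhibition dims the signal without removing the count. Erasing the difference would require losing about 80% of the targets in the first sample alone. That is implausible with normal droplet numbers and well-separated clusters, and lost droplets mainly reduce precision because concentration comes from the positive fraction.

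Finally, the molecule has only a one in sixteen chance of entering any given well. At 600 copies/mL, 250 µL supplies 150 copies, or about 9 per well and 28 per triplicate. The later sample supplies about 47 per well and 140 in total. Counting error gives a rough 95% interval of threefold to eightfold for the increase, well clear of no change.

The laboratory can conclude that circulating EBV DNA was about fivefold higher, or 0.7 log10, at two weeks, despite clinical improvement. Plasma DNA need not track symptoms, and two measurements establish neither when the peak occurred nor whether EBV caused the illness. A further sample would show whether the level is still rising.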